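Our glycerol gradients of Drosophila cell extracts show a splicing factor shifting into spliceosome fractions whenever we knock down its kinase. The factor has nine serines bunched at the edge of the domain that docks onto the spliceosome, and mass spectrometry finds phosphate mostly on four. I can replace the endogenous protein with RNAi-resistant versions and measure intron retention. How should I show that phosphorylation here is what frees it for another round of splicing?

Most people would convert all nine serines to alanine and dissect further only if something broke. The trouble is that nine changes beside a docking domain may loosen it, letting the factor recycle without phosphorylation. You could see normal splicing and abandon a correct idea.

Make the alanine mutant of the four mapped sites now, alongside the nine-site version. In that same batch, include overlapping pairs among the four, the four plus their nearest serine, the other five alone, and a version with glutamate at the four.

Measure growth and gradient distribution for each, with wild-type rescue and unrescued knockdown as controls. Concentrate on whichever accumulates most in spliceosome fractions. Blocked recycling should increase intron retention, and glutamates should ease it if they mimic phosphate adequately.

Then compare phosphorylation using purified kinase. A nine-site mutant with less phosphate but better splicing suggests bypass. That explanation has only narrow, indirect support, so try your kinase knockdown on it. If it keeps recycling while wild type piles up, it has escaped the requirement.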